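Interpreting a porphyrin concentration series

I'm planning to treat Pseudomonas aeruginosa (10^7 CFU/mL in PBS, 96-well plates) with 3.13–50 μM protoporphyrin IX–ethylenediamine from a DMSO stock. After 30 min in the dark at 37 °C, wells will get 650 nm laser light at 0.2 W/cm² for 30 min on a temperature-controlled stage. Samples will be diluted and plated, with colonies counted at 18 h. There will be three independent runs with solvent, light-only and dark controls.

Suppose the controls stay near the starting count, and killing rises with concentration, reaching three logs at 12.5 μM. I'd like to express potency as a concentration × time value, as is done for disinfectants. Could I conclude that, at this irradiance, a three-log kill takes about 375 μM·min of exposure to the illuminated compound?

Multiplying 12.5 μM by 30 minutes does give 375 μM·min, but a disinfectant's value rests on a concentration that is either maintained or measured and integrated as it decays. You know only the starting concentration, and protoporphyrins are destroyed by the singlet oxygen they generate.

Your light dose is a substantial 360 J/cm². Even with a weak absorption coefficient of roughly 1,000 M⁻¹ cm⁻¹ at 650 nm, each molecule would be excited two or three times a second, or several thousand times overall. If, for illustration, one excitation in a thousand destroyed it, half would be gone in about five minutes. Some photoproducts remain active, but much of the killing could well happen early, with the remaining minutes inflating your figure. Your controls would not reveal this, because none contains illuminated porphyrin. Nor would the error reliably cancel across concentrations, since aggregation and the fraction bound to cells both affect bleaching.

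The product also assumes that concentration and time are interchangeable, which a single exposure time cannot show. Singlet oxygen acts over very short distances, so killing depends mainly on porphyrin bound to the bacteria, much of it loaded during the dark incubation. Doubling the concentration need not double that load, and doubling the illumination adds little once it has bleached. Thus 6.25 μM for 60 minutes would probably fall short, while 12.5 μM for 10 minutes might do nearly as well as for 30.

You therefore couldn't conclude that a three-log kill takes 375 μM·min. Report it as a three-log reduction at an initial 12.5 μM, after 30 minutes of dark incubation and 360 J/cm² at 650 nm and 0.2 W/cm². To find the exposure actually needed, count survivors after about 1, 2, 5, 10, 20 and 30 minutes at several concentrations, following the porphyrin's absorption spectrum in parallel wells.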